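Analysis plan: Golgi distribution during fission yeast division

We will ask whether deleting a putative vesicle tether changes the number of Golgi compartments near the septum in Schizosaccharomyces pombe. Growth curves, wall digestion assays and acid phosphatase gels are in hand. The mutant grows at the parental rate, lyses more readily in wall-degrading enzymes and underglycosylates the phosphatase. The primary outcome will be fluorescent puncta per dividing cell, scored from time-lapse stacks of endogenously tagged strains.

Marker selection will precede primer design. We will exclude Anp1, other mannosylation proteins and nucleotide sugar transporters, including as backups. Tagging them could overburden a pathway that is already impaired, regardless of growth rate. Defective retrieval could also remove them from intact compartments and lower our primary outcome artificially, whatever the tag's size.

Among Golgi proteins outside that pathway, priority will go to any already tagged in this deletion. This reasoning comes from budding yeast ecm9Δ, for which Yol107w is the preferred starting point. Its reach in other species is unknown, so the candidate must pass three checks.

First, parent and mutant will be transformed in parallel, alongside a locus known to accept tags. Failure confined to the candidate in the mutant will trigger a change of marker. Second, colocalization with Anp1 in parental cells will establish the compartment. Third, both strains will be assessed for total fluorescence, punctate fluorescence and position relative to a late-Golgi marker.

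Lower counts accompanied by fading or dispersed signal will be reported as inconclusive. Any claimed difference must reverse when the gene is restored.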